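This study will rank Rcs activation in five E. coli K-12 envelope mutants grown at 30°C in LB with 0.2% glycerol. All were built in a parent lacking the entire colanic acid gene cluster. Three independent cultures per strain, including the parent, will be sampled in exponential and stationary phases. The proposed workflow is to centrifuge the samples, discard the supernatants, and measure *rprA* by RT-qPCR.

When strains make colanic acid, differences between shedding and anchoring can make colony appearance misleading, and encapsulated cells can escape pelleting. These strains lack the biosynthetic cluster, so neither concern applies, and harvesting will proceed as proposed.

For each sample, we will subtract the 16S rRNA Ct from the *rprA* Ct, then subtract the parent's mean difference to obtain ΔΔCt. Provided amplification efficiencies are near 100%, fold change will be calculated as 2^(−ΔΔCt). Mutants will be ranked within each growth phase, with uncertainty estimated from the independent cultures.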